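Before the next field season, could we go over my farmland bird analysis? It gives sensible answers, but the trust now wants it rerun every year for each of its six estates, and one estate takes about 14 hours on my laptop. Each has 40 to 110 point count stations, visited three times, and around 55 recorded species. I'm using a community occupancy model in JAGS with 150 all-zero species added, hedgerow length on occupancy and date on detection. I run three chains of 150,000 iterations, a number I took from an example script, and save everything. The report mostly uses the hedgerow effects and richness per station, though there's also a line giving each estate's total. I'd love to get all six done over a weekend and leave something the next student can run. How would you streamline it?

I'd cut the iterations and saved output first, since 150,000 is probably more than you need.

1. Monitor only hedgerow effects, community parameters, omega and richness, dropping the latent arrays.
2. Pilot 20,000 iterations, including 5,000 burn-in, with three parallel chains in jagsUI. Extend, up to a fixed cap, until reported quantities have R-hat below 1.05 and effective sample sizes above 400. With a Beta(0.001, 1) prior on omega, estate totals can mix very slowly where almost nothing was missed, so check their traces and report any sticking.
3. Try 50 all-zero species, adding more if total richness approaches the ceiling.

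Check one estate against your existing results. These changes should fit all six into a weekend. If not, drop augmentation, provided the trust accepts observed estate totals and station richness among recorded species. That also lets you use msPGOcc in spOccupancy, which is usually much faster.

Leave the student one script that loops over estates, saving each fit and its diagnostics.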